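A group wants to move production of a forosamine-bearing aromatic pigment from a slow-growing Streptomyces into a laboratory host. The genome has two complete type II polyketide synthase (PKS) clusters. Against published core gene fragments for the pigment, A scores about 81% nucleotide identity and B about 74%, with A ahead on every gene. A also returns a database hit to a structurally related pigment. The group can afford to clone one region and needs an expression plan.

**1. What should decide which region is cloned?**

The location of the sugar genes should guide the choice. Search the whole genome by tblastn with SpnO, SpnN, SpnQ, SpnR and SpnS, looking for a complete set grouped near a glycosyltransferase. Moderate core identity reflects ancestry more than product structure, so the producer can lose on every core gene and lack the hit to a related pigment.

**2. If that set lies in B, is A needed for the backbone?**

Assume at first that it is not. B has its own minimal PKS, so provisionally assign it the entire molecule. Consider cooperation only if a required function is missing or experiments demand it. This clue has limited support and mixed results across laboratories, so check before cloning that disrupting B's ketosynthase abolishes the pigment and complementation restores it.

**3. How should expression be tested?**

Transfer the whole confirmed cluster, with and without an overexpressed SARP family activator, and try several media. An unactivated cluster may stay silent, so a blank extract does not show that a second cluster is required.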